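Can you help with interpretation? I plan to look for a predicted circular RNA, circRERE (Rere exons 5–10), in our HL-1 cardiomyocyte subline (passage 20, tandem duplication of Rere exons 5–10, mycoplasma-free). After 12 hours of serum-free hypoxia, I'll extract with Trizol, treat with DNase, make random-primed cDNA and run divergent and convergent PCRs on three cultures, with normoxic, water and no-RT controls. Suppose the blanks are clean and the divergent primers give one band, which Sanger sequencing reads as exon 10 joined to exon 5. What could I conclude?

Divergent primers give a product whenever the end of exon 10 lies directly upstream of exon 5 in the template. With a normal gene, that usually points to back-splicing. Your subline, however, carries a tandem duplication of exactly these exons. Transcription through that allele runs through exons 5–10 and then 5–10 again, so ordinary splicing joins exon 10 to exon 5 in a linear mRNA. Its junction sequence is identical to that of the predicted circle, and you should expect the band even if no circle exists.

Your controls cannot separate the two. DNase and the no-RT reaction exclude amplification of genomic DNA, but the duplicated transcript is real RNA. Random primers copy both forms, convergent primers amplify both, and a stronger band in hypoxia could simply reflect more Rere transcription.

To test circularity, compare RNase R-treated and mock-treated RNA by RT-qPCR, confirming that linear Rere, measured outside exons 5–10, is strongly depleted while the junction survives. A northern blot with a junction probe would also distinguish a resistant circle from the much longer mRNA. Ideally, repeat the experiment in cardiomyocytes verified to lack the duplication, which would also tell you whether the normal locus makes the circle.

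As planned, you could conclude only that these cells contain an RNA with exon 10 joined to exon 5. The duplication already predicts that, so the result would not establish circRERE.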